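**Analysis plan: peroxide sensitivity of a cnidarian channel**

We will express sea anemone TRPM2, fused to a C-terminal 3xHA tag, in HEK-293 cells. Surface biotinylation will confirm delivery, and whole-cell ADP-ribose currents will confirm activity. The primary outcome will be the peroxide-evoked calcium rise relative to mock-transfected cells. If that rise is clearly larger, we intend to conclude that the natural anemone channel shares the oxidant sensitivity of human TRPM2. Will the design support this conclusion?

The three HA copies on the anemone channel decide the matter. This tag gives sea anemone TRPM2 an H2O2 response that the untagged channel lacks. We should therefore expect a positive result, and it would not support the proposed conclusion.

The planned controls cannot reveal this. Mock cells lack both channel and tag, so they cannot separate the two. Biotinylation establishes only location. The tagged anemone channel is suitable for recording ADP-ribose currents, so it would pass that check too.

The study will instead proceed as follows.

1. **Constructs.** Untagged anemone TRPM2 will be the primary test construct. We will retain the 3xHA version and make another with a stop codon immediately after the first HA. Shortening the tag reduces the acquired response, but that does not make it a substitute for the untagged protein.

2. **Controls.** Mock cells and untagged human TRPM2 will be transfected in parallel. The human positive control must not carry C-terminal 3xHA, which has the opposite effect on that channel and nearly abolishes its peroxide response.

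3. **Calcium.** All groups will be loaded with Fura-2 and given 10 mM H2O2. We will calculate the change from baseline ratio over a fixed window, treating each independent transfection as one replicate.

4. **Currents.** We will compare current densities at identical ADP-ribose and pipette calcium. These recordings will establish that the untagged anemone channel is present and working even when peroxide does nothing.

5. **Contrasts.** Untagged anemone TRPM2 versus mock will address the biological question. Each tagged version versus untagged will measure the tag's contribution, with gains and losses examined for both stimuli.

We expect the untagged anemone channel to respond to ADP-ribose but not to peroxide. Any response confined to tagged constructs will be reported as a tag artifact, and the species comparison will rest on the untagged channels.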